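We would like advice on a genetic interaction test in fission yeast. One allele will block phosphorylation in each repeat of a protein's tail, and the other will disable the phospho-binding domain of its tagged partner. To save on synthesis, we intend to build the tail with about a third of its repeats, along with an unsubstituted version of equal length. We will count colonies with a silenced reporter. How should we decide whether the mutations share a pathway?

A shortened array can look normal alone and still change how two other mutations interact. With fission yeast Spt5-T1A and tagged Prf1-R227A, it produces strong synergy where native-length alleles appear epistatic. Your equal-length control would miss such an effect, so a short tail needs checking before you rely on it.

Spend the synthesis money on a full-length tail with every repeat substituted, integrated at its own locus. Test wild type, each single and the double side by side. Put the tagged but otherwise normal partner with each tail too, as tags can mimic binding mutations.

Use around 1,000 cells per genotype in each of three or four replicates, and give error estimates. With little background, singles at frequencies a and b predict a + b − ab if independent and about max(a, b) if epistatic. Low frequencies may leave these indistinguishable.

Epistasis supports one pathway, while synergy suggests separate contributions but can also come from partial-function alleles. Make your call from the full-length double, together with binding data and a second phenotype.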